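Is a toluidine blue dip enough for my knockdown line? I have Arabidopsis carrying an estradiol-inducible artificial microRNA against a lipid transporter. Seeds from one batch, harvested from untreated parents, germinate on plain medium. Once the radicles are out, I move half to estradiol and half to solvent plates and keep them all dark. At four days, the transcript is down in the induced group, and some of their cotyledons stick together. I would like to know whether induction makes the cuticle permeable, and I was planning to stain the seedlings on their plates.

Best answer: Yes, your plan fits the question.

Dark-grown seedlings cause trouble when people use them to judge the cuticle made inside the developing seed. A mutant can exclude dye as an embryo and leak as a seedling, perhaps because fast elongation strains a weak surface. Such a claim needs staining of dissected embryos that are fully expanded but not yet dry.

You add the inducer after germination, however, and both groups come from one seed batch. They went through the same embryogenesis, so any difference between them arose afterwards. Dissecting seeds would add nothing to this comparison.

1. Sow the line alongside wild type and, if you have one, a mutant with reliably permeable seedlings.
2. Stratify, give six hours of light, and grow for four days in darkness. Make your usual transfer under a dim green safelight, handling both groups equally gently. Put wild type on both media too, to reveal any effect of estradiol itself.
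3. Flood each plate for one minute with 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20. Stagger the plates so that the timing stays exact.
4. Pour off the stain and rinse gently with water.
5. Photograph every group under the same lighting, along with some undyed seedlings.
6. Record how many seedlings are blue and how far the color extends over hypocotyls and cotyledons. Leave out any that were visibly injured in the transfer, and repeat on independent plates.

Wild-type shoots should remain mostly pale, and the permeable control should turn blue. If wild type stains heavily, check your handling and timing first. If the controls behave and only your induced line gains color relative to its solvent group, you can report that the knockdown makes the seedling surface more permeable to this hydrophilic dye.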